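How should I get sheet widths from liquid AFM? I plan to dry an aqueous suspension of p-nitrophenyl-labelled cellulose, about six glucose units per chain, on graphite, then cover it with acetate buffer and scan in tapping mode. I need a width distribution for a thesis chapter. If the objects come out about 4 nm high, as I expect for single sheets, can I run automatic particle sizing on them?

**Best answer:** With this material, dried and rehydrated, a correct-looking height does not vouch for an outline. Graphite gives round features that the tip tracks poorly, mica gives measurable sheets, and both stand roughly 4 nm high. Your software would be sizing unreliable edges.

Spread 60 µL at about 4 mg/mL on about 1 cm² of freshly cleaved mica and air-dry for 16 hours. Rinse with deionised water, blow off droplets gently with carbon dioxide, and border with nail polish. Once that sets, add 220 µL of 50 mM sodium acetate, pH 5.0. Rescan to confirm each outline, then take several profiles per isolated sheet.

**Follow-up:** How much can I trust that, and what if my edges still wander?

**Reply:** Mica works for these chains, though the reason graphite differs is unsettled. The widths describe mica-bound, dried and rehydrated sheets, so label them that way and use cryo-electron microscopy if you need their shape in suspension. If edges wander, try a lower force first. If no sheets appear, check the batch and deposition. Size only outlines that repeat.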